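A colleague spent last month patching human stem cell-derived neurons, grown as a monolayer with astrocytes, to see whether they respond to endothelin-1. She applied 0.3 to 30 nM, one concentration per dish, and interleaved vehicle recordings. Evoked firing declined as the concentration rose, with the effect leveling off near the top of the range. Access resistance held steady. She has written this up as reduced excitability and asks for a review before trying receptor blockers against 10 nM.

The customary approach is to climb through nanomolar doses and work near the plateau, and its flaw with endothelin-1 is that any blood vessels in the preparation can respond too. In acute amygdala slices, 1 nM or more narrows vessels and disrupts recordings, probably through tissue movement. Lost spikes can then pass for neuronal inhibition, so those experiments are held to about 200 pM.

Her monolayer consists of neurons and astrocytes. With no vessels present, constriction cannot explain the decline, and there is no reason to impose a picomolar cap. Her reading of reduced excitability is reasonable, and 10 nM is a suitable choice from her own curve.

She should proceed with the blockers. The conditions should be vehicle, peptide alone, peptide with the ETA antagonist BQ-123, peptide with the ETB antagonist BQ-788, and each antagonist by itself. She should keep the current steps and access criteria the same throughout, and compare each cell's change from baseline across those groups to learn which receptor the response requires.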